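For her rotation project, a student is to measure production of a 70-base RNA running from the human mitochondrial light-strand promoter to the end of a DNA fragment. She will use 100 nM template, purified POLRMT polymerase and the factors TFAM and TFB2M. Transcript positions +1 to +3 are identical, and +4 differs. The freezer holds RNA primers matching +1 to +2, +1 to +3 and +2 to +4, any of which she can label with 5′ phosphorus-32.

Which primer should she label, and why?

She should label the +1 to +3 trimer, which this machinery extends efficiently and specifically when given one nucleotide. The others look safer against slipping but do worse under those conditions. The dinucleotide adds extra copies of the repeated nucleotide or, given the +4 nucleotide, makes a dead end. The +2 to +4 trimer primes poorly.

Can she claim that the dinucleotide would lower her full-length yield?

She cannot, because it is an open question whether its side products form or matter when all four nucleotides are present. That claim would require parallel reactions with the complete mix.

How does she get her number?

She combines the template with 10 µM labeled trimer and 500 µM of each nucleotide. She adds TFAM, titrated across tubes, followed by TFB2M and then POLRMT at 1 µM each. After 5–15 minutes at 32°C, within the linear phase, she runs a denaturing gel that retains the primer. She reports primed RNA as 10 µM × 70-base counts ÷ total lane counts.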